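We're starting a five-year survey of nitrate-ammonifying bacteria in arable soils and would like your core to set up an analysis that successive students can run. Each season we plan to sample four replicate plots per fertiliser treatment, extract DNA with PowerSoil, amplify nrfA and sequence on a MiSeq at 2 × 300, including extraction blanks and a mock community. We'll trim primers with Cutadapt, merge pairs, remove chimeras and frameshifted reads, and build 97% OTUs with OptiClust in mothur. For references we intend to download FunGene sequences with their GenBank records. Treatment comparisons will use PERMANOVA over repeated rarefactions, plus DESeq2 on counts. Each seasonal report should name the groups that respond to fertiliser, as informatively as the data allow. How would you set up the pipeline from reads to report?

Over five years, both the sequence groups and their names need to keep their meaning, so I would trace where either could drift. Many nrfA amplicons are shorter than 300 bases, but Cutadapt can remove read-through along with the primers. Primer bias should be broadly shared between treatments, and your blanks and mock will reveal contamination and run problems. Rarefying for PERMANOVA while giving DESeq2 raw counts is also appropriate, provided responses are described as relative.

Clustering is less stable. OptiClust builds groups from whichever sequences it receives, so separate seasonal runs will produce different boundaries and labels. Comparisons within a season would hold, but a student could mistake a redrawn OTU for a new responder.

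Naming carries the larger risk, because your references differ from your soil organisms in how well they are known. Many GenBank records are environmental clones labelled only as uncultured bacteria. They may be your closest matches, hiding a slightly more distant but informative relative. Conversely, borrowing the nearest isolate's genus would overstate the evidence, since nrfA can move between lineages and 97% identity does not define a species.

I would run your steps as one scripted, containerised workflow, from trimming through to a templated report, with two additions. First, archive the cleaned reads and fit each new season to the existing OTUs with OptiFit in open-reference mode, keeping permanent identifiers and letting unmatched sequences form new groups. Second, build a frozen, versioned NrfA protein reference tree from your download, checking for the diagnostic haem-binding motifs and taking taxonomy only from identified isolates and classified genomes. Place OTU representatives on it and assign the deepest rank that their neighbours consistently support. Each report should then list responders by identifier, clade, supported taxon, effect size and adjusted significance, with the nearest named relative and its percentage identity as context. I am fairly confident this will keep seasons comparable, though many responders may be nameable only to family or clade.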